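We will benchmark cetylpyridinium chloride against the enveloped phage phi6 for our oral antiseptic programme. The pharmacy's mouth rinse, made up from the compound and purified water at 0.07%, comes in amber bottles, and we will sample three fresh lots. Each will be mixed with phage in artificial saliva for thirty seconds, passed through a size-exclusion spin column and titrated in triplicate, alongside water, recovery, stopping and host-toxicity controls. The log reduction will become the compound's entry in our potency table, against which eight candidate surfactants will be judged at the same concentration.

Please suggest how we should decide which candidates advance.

Your benchmark material looks sound. A commercial rinse could owe some activity to alcohol or flavourings, but this one contains only the compound and water, and three fresh lots should expose preparation errors. Continued killing after thirty seconds, phage loss on the column and damage to the host lawn are all covered by your controls.

My concern is that the assay may run out of phage to kill. At 0.07%, cetylpyridinium chloride is about 2 mM before mixing, a vast excess over the envelope lipid in an ordinary inoculum. I think it quite likely that you will see no plaques. The table entry would then reflect your starting titre and detection limit, and any reasonably active candidate would tie with it, even if one still worked at a hundredth of the concentration and the other failed at half. Agreement among lots and triplicates would not reveal this.

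If your artificial saliva contains mucin, it may bind enough surfactant to leave survivors, but I would not count on that. Such binding is a fair part of the test, and it will matter more as a rinse becomes diluted in the mouth, which is another reason to compare compounds below full strength.

I would advance candidates on the concentration needed for a three-log reduction in thirty seconds. Run the benchmark and all eight through about five threefold dilutions from 0.07%, holding saliva and inoculum constant, with enough recovered phage to measure at least four logs. Enter the interpolated concentration in the table, with plaque-free results shown as lower bounds on killing. Take forward those that reach three logs at a concentration no higher than the benchmark's, allowing for the spread among your three lots.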